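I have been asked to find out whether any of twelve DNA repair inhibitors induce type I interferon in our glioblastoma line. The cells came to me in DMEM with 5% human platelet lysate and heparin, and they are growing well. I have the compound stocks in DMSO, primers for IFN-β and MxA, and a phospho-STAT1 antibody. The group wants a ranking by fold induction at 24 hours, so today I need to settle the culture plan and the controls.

I should move the cells to 10% fetal bovine serum (FBS) without heparin and check their baseline against lysate before dosing anything. Platelet lysate can itself activate IRF3 and STAT1 and raise IFN-β and MxA, so my DMSO wells could already be stimulated and make good inhibitors look weak. Dropping to 2.5% does not remove the signalling.

I will split the culture at the next passage and allow two or three passages in FBS, although that interval is a guess. Then I will compare unstimulated cells at equal density at 24 hours in lysate, FBS, and FBS plus heparin, using three independent cultures. I need phospho-STAT1, total STAT1, a loading control and both transcripts. Every 2^(−ΔΔCt) must use the FBS vehicle as its reference, or the shift will vanish from my analysis.

Once the FBS baseline is low and stable, and added interferon and transfected poly(I:C) both work, I will bank cells and screen in one serum lot. The evidence is narrow, so if both media give equally low baselines and similar responses, I can keep the lysate.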